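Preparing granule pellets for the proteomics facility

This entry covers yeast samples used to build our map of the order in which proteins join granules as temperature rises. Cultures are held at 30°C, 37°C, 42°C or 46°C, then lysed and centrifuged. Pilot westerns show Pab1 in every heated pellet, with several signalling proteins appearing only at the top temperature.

Pab1 is the only evidence that the mild-heat pellets kept their contents, yet it can remain while other proteins wash out. The map could therefore rank stability rather than recruitment.

1. Halve all cultures immediately after treatment, keeping one portion native for comparison.
2. Give the other 1% formaldehyde (1 hour, on ice), followed by 0.1 M glycine, to preserve weak associations before lysis.
3. Score enrichment against fixed 30°C cells and confirm soluble Pyk1, because fixation can trap proteins.
4. Check apparent latecomers by microscopy before submitting, as this remedy is only lightly tested.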